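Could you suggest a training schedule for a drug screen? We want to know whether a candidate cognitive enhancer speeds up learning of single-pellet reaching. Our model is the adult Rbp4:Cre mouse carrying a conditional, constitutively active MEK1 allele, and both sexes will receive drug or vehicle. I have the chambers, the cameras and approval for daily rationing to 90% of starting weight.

Drop the rationing. Rbp4:Cre is also active in liver, and these MEK1 mice develop enlarged livers. They can sicken and die on mild chronic restriction, although the exact cause is unknown. Extra liver mass may also hide wasting from your scale.

Before dosing, check liver recombination and liver-to-body weight ratios in a few mutants and age-matched littermates. Put sucrose pellets in the home cages for at least a week, then give two habituation days and two shaping days. In every group, withdraw chow for just 2-4 hours before a single daily 5-minute session, and feed freely otherwise.

Pilot this at two hours, especially in females or beyond five training days, where its suitability is unconfirmed. Inspect body condition daily. If a mouse looks ill, stop fasting and call your veterinarian, and necropsy any that die.

Include mice making at least 20 shaping reaches, score successes divided by attempts, and compare attempts and exclusions across groups. If you add an open field to check for sedation, remember that low baseline activity in mutants could be systemic.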